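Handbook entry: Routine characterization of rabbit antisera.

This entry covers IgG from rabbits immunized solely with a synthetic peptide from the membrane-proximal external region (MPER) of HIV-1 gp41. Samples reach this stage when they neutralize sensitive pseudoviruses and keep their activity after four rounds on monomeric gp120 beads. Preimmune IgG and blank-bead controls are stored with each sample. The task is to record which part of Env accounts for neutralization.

1. Check what the immune system encountered. In broad plasma from infection, antibodies dependent on the N332 glycan supersite can survive gp120 adsorption, so single and double glycan knockouts are needed. Reports of this are mixed, and anyone handling such plasma should compare both assays. These rabbits saw only a gp41 peptide, which contains no N332 supersite.

2. Read the adsorption at face value. Antibodies raised against gp41 should stay in solution, so there is no reason to add a glycan knockout panel.

3. Run preimmune IgG and a pseudovirus bearing an unrelated envelope. Both controls should be negative, because nonspecific inhibition could also survive adsorption.

4. Preincubate the IgG with MPER peptide or a scrambled control, then titrate against the sensitive HIV-1 strains. Competition ties the peptide to neutralization, which binding alone cannot do. Include peptide-only wells to detect direct effects on entry.

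5. Record MPER-directed activity if only the MPER peptide reproducibly reduces neutralization. Otherwise, record the activity as unconfirmed, since adsorption alone identifies no epitope.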